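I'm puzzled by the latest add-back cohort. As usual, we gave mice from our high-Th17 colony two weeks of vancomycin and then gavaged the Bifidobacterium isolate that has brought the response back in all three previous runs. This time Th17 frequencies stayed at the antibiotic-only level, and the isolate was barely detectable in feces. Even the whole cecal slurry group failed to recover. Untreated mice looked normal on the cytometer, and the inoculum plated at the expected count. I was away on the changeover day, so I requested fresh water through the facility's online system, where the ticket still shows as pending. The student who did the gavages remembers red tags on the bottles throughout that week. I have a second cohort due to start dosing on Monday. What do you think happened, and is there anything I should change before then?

The mice were almost certainly still drinking vancomycin. The pending ticket and red tags suggest the bottles were never changed, and Bifidobacterium is generally vancomycin sensitive. Continued exposure also explains why the slurry failed, so this run doesn't count against your three successes.

1. Ask the facility today what the red tags mean and when those bottles were replaced. Check whether they are still on the cages.

2. Go ahead on Monday, but do the changeover yourself or assign it to a named person, with new bottles and an initialed cage card. If Monday is gavage day, make the swap now to allow your usual washout, typically 48 hours or so, and delay if there isn't time.

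3. Move the mice to clean cages at changeover, since soiled bedding and feces carry residual drug.

4. Make confirming plain water a condition of gavaging, then check feces for the isolate two or three days later, while there is still time to redose.

If the records are unclear, test saved feces from that week for vancomycin, or for inhibition of your isolate on a plate. Should the water prove to have been changed, check whether it happened late enough to shorten the washout.

Any remaining mice from the failed cohort can be washed out and regavaged as a useful confirmation. Analyze them separately because of their longer exposure.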